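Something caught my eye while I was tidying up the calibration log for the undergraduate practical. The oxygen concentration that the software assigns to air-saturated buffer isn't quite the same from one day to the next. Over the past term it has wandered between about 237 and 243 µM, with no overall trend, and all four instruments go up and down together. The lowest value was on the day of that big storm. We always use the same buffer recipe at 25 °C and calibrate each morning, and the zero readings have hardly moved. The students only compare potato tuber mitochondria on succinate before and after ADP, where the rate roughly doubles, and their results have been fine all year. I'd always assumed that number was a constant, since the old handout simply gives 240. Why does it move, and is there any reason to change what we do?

You are almost certainly seeing the weather, and there is no reason to change what you do. The oxygen dissolved in air-saturated buffer is very nearly proportional to barometric pressure, and the software calculates it from the pressure at calibration, along with the temperature and a solubility factor for the medium.

Your range of 237 to 243 µM is about 1.25% either side of 240, equivalent to roughly 12 hPa each way, which is ordinary over a term. Storms bring low pressure, hence your lowest value, and all four instruments move together because they share the same atmosphere. The handout's 240 is simply a sensible round figure for a typical day.

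The students' comparison is unaffected, because the calibration scales the rates before and after ADP equally and cancels out of the ratio. Even absolute rates calculated using 240 would be out by only about 1%, far less than the variation between potato preparations.

Keep calibrating each morning and accepting the software's value. When you next reprint the handout, you could write "about 240 µM, depending on the day's atmospheric pressure", so that an observant student doesn't mistake 238 for a fault.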